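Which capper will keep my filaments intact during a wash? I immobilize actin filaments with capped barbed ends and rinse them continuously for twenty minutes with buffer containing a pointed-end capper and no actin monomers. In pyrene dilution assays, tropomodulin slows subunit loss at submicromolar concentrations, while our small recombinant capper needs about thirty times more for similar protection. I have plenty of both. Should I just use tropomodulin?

Yes, use tropomodulin. Dilution assays can misrank cappers when the goal is to stop pointed-end growth, because some block addition at far lower concentrations than they need to slow loss. Your rinse contains no monomers and carries released ones away, so there is no growth to block. You have already measured the activity you need.

Fit your control-normalized decay rates to r = 1 − A·c/(K + c), where c is concentration, A is maximal inhibition and K is the midpoint. Keep tropomodulin in the rinse at ten times K for about 90% of its maximal protection.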